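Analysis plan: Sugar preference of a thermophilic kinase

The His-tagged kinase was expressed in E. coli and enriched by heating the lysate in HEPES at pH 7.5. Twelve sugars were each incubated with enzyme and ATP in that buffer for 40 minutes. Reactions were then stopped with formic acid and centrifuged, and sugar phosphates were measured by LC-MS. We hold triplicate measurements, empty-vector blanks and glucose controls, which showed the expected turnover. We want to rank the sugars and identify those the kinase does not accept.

An absence of product says something about a substrate only if the enzyme was dissolved and active during incubation. Enzymes heat-enriched at neutral pH can precipitate in acidic assays, which would call for unheated affinity purification. Here, however, the kinase worked at its preparation pH, and acid arrived only to stop the reaction. Precipitation at that point is harmless, and the glucose controls confirm activity.

We will therefore keep the data, subtract blanks and rank sugars by mean calibrated product concentration. Sugars indistinguishable from blanks will be reported as showing no detectable turnover under these conditions.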